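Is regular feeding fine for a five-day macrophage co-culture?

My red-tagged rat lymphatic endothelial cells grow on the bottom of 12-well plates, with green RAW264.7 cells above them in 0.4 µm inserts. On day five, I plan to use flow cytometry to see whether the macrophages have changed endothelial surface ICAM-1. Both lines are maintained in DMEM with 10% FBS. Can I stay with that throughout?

Keeping both lines fed in their usual medium is the natural first choice, and it suits your experiment.

It would fall short if you wanted these cells to form hybrids in a mixed monolayer. Serum largely suppresses that fusion, so such cultures are changed to serum-free DMEM with 1% BSA once attached. Your inserts keep the partners apart, and your readout is a response to secreted factors. There is no fusion signal to lose, while starvation could kill endothelial cells or shift ICAM-1 by itself.

Let each line attach separately overnight, then move the inserts into place. Give control wells inserts containing only medium. Use one serum lot, and replace half the medium in both compartments on the same schedule for every well, for example every two days. Seed the macrophages sparsely so that they do not overgrow.

On day five, lift out the inserts, gently detach the endothelial cells, and stain for ICAM-1 and viability. Compare median ICAM-1 fluorescence in live red singlets with and without macrophages across independent cultures.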